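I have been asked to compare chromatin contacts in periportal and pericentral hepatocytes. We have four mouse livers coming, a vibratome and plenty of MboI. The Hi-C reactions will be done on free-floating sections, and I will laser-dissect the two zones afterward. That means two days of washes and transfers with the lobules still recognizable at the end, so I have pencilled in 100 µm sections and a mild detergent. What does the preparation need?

My draft protects the tissue at the expense of enzyme access. I should cut 8–10 µm, because MboI digests thicker sections poorly, even where micrococcal nuclease works. Strength will come from fixation: after 4 h in 1% paraformaldehyde at 17°C, liver this thin withstands permeabilization in 1.2% SDS at 65°C for an hour. The cutoff rests on mouse liver with one enzyme and one fixation, so I will check several thicknesses with MboI itself, looking on a gel for a shorter smear that returns to a high-molecular-weight band after ligation.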